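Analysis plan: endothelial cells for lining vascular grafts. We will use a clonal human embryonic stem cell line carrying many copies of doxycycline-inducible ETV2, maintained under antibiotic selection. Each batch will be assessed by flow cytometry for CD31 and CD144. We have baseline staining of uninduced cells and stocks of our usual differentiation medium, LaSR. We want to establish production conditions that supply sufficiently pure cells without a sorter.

The principal design choice is the base medium during induction. We will use plain, insulin-free DMEM/F12, in which purity can exceed nine cells in ten. LaSR suits differentiation through mesoderm, but with forced ETV2 it can leave most cells unconverted. Its Advanced DMEM/F12 base contains insulin, which lowers purity, although insulin does not explain the whole difference.

Production and analysis will proceed as follows.

1. We will seed single cells on Matrigel in mTeSR with ROCK inhibitor at 100,000, 200,000 and 300,000 cells/cm², aiming for near confluence the next day. Numbers fall in unsupplemented medium, so the cells need no room to grow.
2. We will then give three days of DMEM/F12 containing only 1 µg/mL doxycycline. Cell loss will not be grounds for adding supplements.
3. On day 3, we will record morphology, the double-positive fraction and yield. Yield equals the viable count multiplied by the double-positive fraction, divided by the number of stem cells seeded.
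4. We will replate on collagen IV at about 30,000 cells/cm² in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is acceptable during this recovery stage.
5. We will repeat the measurements on day 5, then confirm acetylated LDL uptake, cord formation and ICAM1 induction by TNF-α.

Among densities giving at least 95% purity on day 3, we will adopt the one with the best yield. Low purity or colony-like aggregates will trigger a review of medium and density before any investigation of transgene silencing.

Support for this medium choice comes from very few lines, and results elsewhere are mixed. The operator must therefore include matched LaSR wells in the first run and confirm the advantage before graft production begins.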